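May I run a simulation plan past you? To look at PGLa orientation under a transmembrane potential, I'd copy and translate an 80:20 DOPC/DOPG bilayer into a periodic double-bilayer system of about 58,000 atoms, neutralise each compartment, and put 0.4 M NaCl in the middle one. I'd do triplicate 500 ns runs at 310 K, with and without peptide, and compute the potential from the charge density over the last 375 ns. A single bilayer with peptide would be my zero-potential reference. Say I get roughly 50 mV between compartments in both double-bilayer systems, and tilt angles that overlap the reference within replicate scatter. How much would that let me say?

The first thing I notice is that each compartment is neutral, so your 50 mV arises without an imposed charge imbalance. Could the small periodic box be generating it? For that, something would have to distinguish the compartments other than the salt. But you have two copies of the same bilayer, and without peptide or added salt the compartments are chemically equivalent, so their average potentials should match. Finite size can add noise and affect the magnitude somewhat, but it gives the voltage no preferred sign. A consistent value across three runs, each averaged over 375 ns, would be hard to explain that way.

The salt does break the symmetry. Sodium associates with the headgroups facing the middle compartment, changing the screening and interfacial dipoles there, and tens of millivolts is a reasonable result. Getting the same value without peptide also tells you that PGLa is not the source. So I would attribute the potential to the salt asymmetry.

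As for tilt, moving one charge through the whole 50 mV is worth only about 2 kT, and a surface-bound helix samples just part of that drop as it rocks. Little change is what I would expect.

You could say that asymmetric NaCl produces roughly 50 mV between compartments, and that PGLa shows no detectable reorientation under those conditions within 500 ns. Give the tilt difference with an interval based on the three replicates, so readers can see how large a shift you could have missed.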